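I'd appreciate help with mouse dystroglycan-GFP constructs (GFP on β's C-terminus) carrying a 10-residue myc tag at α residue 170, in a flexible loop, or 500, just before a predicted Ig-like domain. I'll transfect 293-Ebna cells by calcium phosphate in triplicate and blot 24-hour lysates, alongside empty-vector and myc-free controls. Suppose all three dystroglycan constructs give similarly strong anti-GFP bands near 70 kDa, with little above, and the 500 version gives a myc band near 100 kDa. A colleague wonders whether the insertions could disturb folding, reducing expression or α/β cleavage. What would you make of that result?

The straightforward reading is that both tagged precursors are expressed and cleaved about as well as the myc-free one. β-dystroglycan runs at about 43 kDa and GFP adds about 27 kDa, so a 70 kDa anti-GFP band is what you expect for released β-GFP. The myc band near 100 kDa fits the separate α subunit, whose apparent size depends heavily on glycosylation.

Your colleague's question is reasonable, because α/β cleavage depends on proper folding of the region around the cleavage site, near residue 650. However, a defect large enough to matter would show on this blot. If an insertion reduced synthesis or sent much of the precursor for degradation, its 70 kDa band would be weaker than the control's. If it blocked cleavage, GFP would remain on the whole precursor, which is roughly 120 kDa as bare polypeptide and larger when glycosylated, and signal would move up the lane. You have similarly strong 70 kDa bands with little above them, so neither prediction is met. Calcium phosphate transfection varies enough to obscure a modest difference, but is unlikely to compensate for a substantial defect across triplicates.

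The conclusion for the 170 construct doesn't require a matching 100 kDa myc band. That tag lies in the N-terminal domain, which furin-like proteases normally remove at around residue 310 and which is then secreted, so myc may be faint or absent in the lysate. GFP reports on expression and α/β cleavage regardless of that trimming.

The straightforward reading therefore holds. Neither insertion appreciably impairs expression or α/β cleavage in these cells at 24 hours, and the 500 construct also gives you a myc-detectable α subunit, making it the natural choice for following both subunits.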